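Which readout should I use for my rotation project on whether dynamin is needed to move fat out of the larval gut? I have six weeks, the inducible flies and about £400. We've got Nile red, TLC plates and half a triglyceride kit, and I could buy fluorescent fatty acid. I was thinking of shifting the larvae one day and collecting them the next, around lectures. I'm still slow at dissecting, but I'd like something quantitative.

Use Nile red on fixed guts, but shift and collect on the same day, about six hours apart. Droplets build up within hours of blocking dynamin, then are much reduced by 24 hours, possibly because uptake also fails, so a next-day harvest could miss the effect.

Measure the fraction of tissue area occupied by droplets. Each gut gives you a measurement, so you need far fewer dissections than for TLC or the kit, and you can exclude stray fat body by eye.

Assuming your flies use GAL80ts, set up crosses now at 18°C, since larvae take about five days to reach late second instar. Move them onto prewarmed food at 29°C before lectures, alongside driver-only controls, staggering shifts to match your dissecting speed. Stage and diet may alter the timing, so first try 3, 6 and 9 hours. Keep some unshifted siblings too, and check with blue food that the induced larvae still eat.

Fix guts as you go in 4% formaldehyde for 20 to 30 minutes, then hold them in PBS in the fridge for a day or two if needed. Stain with 1 µg/ml Nile red for 30 minutes, avoiding detergent and alcohol washes. Image the same posterior midgut region with identical confocal settings and apply one threshold in Fiji, blind to genotype. Aim for eight to ten guts per group from each of three independent crosses, treating crosses as your replicates.

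Accumulation would be consistent with blocked export, but wouldn't prove it. If you have a clear result by week four, spend the money on fluorescent fatty acid for a pulse and chase within that early window, asking whether the label lingers in the gut. Otherwise, save it for imaging time.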